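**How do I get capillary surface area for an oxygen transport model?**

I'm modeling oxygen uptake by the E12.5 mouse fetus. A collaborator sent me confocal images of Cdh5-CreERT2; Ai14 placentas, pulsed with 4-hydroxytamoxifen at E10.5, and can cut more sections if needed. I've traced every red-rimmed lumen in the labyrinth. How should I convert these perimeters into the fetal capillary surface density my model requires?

Converting those outlines would inflate fetal surface by including maternal spaces. Alongside endothelium and around 70% of hematopoietic progenitors, that pulse marks the sinusoidal giant cells and MCT1-positive syncytiotrophoblast I bordering maternal blood. MCT4-positive syncytiotrophoblast II remains unlabeled between the red layers.

Request MCT1 and MCT4 staining together, plus CD34 on adjacent sections, and retrace only confirmed fetal vessels. With isotropic sampling, surface density equals (4/π) × total perimeter ÷ sampled labyrinth area. Evidence here is limited and the error's size is unknown, so compare both tracings yourself.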